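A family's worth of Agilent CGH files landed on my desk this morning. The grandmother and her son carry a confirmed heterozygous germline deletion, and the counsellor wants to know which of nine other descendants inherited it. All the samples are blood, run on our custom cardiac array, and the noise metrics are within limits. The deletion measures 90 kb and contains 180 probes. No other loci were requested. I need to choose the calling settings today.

Most people would load our standard ADM-2 protocol at threshold 8 and read off the carriers. Is there any reason for me not to?

I would hesitate if I were hunting unknown exon-sized changes. The score goes roughly as amplitude times √(probe count) over noise, so a real three-probe event can fail at 8 while a wide, faint wobble survives. Then I would call at 6 and sort the candidates by how many probes approach a whole-copy shift.

But this deletion contains 180 probes. At the same depth and noise, it scores nearly eight times as high as a three-probe deletion, and anyone who inherited it should show the full drop to about −1. Choosing 6 or 8 cannot plausibly change who is called a carrier.

So I will use the standard protocol, with the son as my positive control. I will view the locus in each relative, check that the depth and boundaries of any call match his, and send the results through our normal confirmation. No extra filtering is needed.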